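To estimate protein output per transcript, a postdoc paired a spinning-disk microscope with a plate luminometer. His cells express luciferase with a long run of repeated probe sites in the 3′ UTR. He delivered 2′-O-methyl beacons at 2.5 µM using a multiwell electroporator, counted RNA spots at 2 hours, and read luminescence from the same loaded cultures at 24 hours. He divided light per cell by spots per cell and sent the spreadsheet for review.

The luminescence comes from cells loaded a day earlier with 2.5 µM beacon. In some lines, that is enough to elevate the targeted mRNA and its protein, inflating his numerator whatever instrument reads it. Counting generally needs only about 0.4-0.8 µM. He should test 0.05-5 µM against coding-region FISH to locate the detection plateau. Because colocalization says nothing about altered abundance, he must also compare RT-qPCR and luminescence with wells pulsed without beacon, at 2 and 24 hours. He should then repeat the measurement at the lowest plateau concentration that matches those controls.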